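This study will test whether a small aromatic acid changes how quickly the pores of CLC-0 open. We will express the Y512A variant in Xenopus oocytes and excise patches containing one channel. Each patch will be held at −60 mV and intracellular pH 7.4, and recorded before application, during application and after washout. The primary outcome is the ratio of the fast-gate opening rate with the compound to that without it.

Slow-gate closures will be excluded before any ratio is calculated. Y512A inactivates frequently under these conditions, and episodes shorter than 200 ms can pass for long fast closures. A compound that merely encouraged inactivation could therefore appear to slow fast-gate opening.

We will inspect each recording period at 5 Hz filtering and idealize it at 100 Hz. The initial straight segment of the semilogarithmic survival plot of zero-current dwells will give τ₀, separately for each period. Zero-current events exceeding 5τ₀, expected to be near 50 ms in controls, will be deleted whole, along with both bordering transitions.

The opening rate will be α = (N₀₁ + N₁₂)/(2T₀ + T₁), where Tᵢ is retained time with i pores open and Nᵢⱼ counts steps from i to j. We will compare it with N₁₂/T₁, which uses no zero-current time. If that estimate remains higher, we will model inactivated states explicitly, since the briefest slow closures escape any cutoff.

We will report the time excluded from each period and the ratios obtained with cutoffs from 4τ₀ to 10τ₀.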